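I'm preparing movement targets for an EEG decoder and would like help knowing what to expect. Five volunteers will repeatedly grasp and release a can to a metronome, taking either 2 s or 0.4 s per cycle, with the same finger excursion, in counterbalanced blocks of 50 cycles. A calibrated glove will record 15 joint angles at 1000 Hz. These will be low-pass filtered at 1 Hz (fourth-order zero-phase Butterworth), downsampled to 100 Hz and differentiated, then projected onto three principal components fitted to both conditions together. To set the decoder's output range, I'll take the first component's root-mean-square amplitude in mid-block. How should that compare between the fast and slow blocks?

My starting point is that the same excursion in a fifth of the time gives five times the velocity. But the velocity here is calculated after filtering, so I need to see what survives. A 1 Hz cutoff suits slow reaches and grasps, where most of the motion lies below that frequency. The slow blocks, at 0.5 Hz, meet that condition. The fast blocks have their fundamental at 2.5 Hz, with any harmonics higher still.

For a fourth-order Butterworth run forwards and backwards, the amplitude gain is 1/(1 + (f/1 Hz)^8). That gives 0.996 at 0.5 Hz and about 0.00065 at 2.5 Hz. To leave the fast blocks larger, the filter would need to pass more than a fifth of their motion, and it passes less than a thousandth. After differentiation, the fast-to-slow ratio is about 5 × 0.00065, or 0.003. If fourth-order means a second-order filter run twice, I get about 0.13, which still reverses the ordering.

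I can't see the principal components rescuing this. They apply the same weights to both conditions and will be determined almost entirely by the slow blocks. Measuring mid-block also excludes the start and stop transients. What remains in the fast blocks will probably be mostly postural drift and cycle-to-cycle irregularity, which could lift the measured value above my calculation without representing the grasp rhythm.

I therefore expect the fast blocks to be nearly flat, with an RMS theoretically about 1/300 of the slow blocks and in practice perhaps a few percent, as a rough estimate. I wouldn't set the output range from this. I would raise the cutoff to around 10 Hz, refit the components, and size the range on the fast blocks, which should then be about five times larger. If the EEG is also limited to 1 Hz, its band needs widening for a linear decoder to follow that rhythm.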